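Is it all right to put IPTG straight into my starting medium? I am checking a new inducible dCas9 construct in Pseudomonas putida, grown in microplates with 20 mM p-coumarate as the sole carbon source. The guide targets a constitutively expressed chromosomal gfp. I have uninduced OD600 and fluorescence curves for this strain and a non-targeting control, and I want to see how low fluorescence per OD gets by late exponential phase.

Your signal reflects GFP made during the run plus GFP carried in with the inoculum, averaged over all the cells. After transcription is repressed, that stable protein disappears mainly through dilution, so more doublings under repression give a lower reading.

Induction at inoculation can weaken a phenotype when the guide blocks a gene needed to consume the only carbon source. Poorly repressed cells may then outgrow the rest, and it can pay to wait for early exponential growth. Your guide targets gfp, which plays no part in p-coumarate catabolism. A cell that escapes repression feeds no better than its neighbors, so that concern does not apply.

Go ahead and include IPTG from the beginning at your usual dose. Run the induced non-targeting strain and uninduced wells alongside, with a GFP-free strain for autofluorescence. Subtract the medium blanks, divide fluorescence by OD, remove the autofluorescence per OD, and compare strains at similar density. Waiting would only cost you doublings that help clear the old GFP.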